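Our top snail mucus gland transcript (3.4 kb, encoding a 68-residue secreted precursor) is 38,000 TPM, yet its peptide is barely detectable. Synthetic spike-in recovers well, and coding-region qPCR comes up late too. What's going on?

The 38,000 TPM probably comes from reads outside the coding region, most likely in a long 3′ UTR. Only about 200 of those 3,400 bases encode the precursor, and both qPCR and the peptide assay say it is scarce.

Plot read coverage along the transcript, with and without multimapping reads. The possibilities are:

1. The gene's own 3′ UTR is covered far more deeply than its ORF, which can happen in a correct assembly. The cause is uncertain, but one possibility is a shorter RNA lacking the ORF, whose ends you could map by RACE. If other similarly long transcripts share the skew, suspect degradation with poly(A) selection.
2. The contig is joined to something abundant, or its UTR contains a repeat. BLAST the high-coverage block against rRNA, mitochondrial and repeat sequences, and split or mask it if it matches. Few read pairs bridging the boundary suggest a chimera.
3. The transcript really is abundant and the qPCR is failing. Suspect this only if coverage is high across the ORF, then check primer matches and efficiency, and use random-primed cDNA. The missing peptide would then warrant a search for modified or differently cleaved forms.

To confirm, run qPCR on the high-coverage block and the ORF from the same cDNA, with no-RT controls. Long-read cDNA sequencing will settle the structure if it stays ambiguous.

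Before choosing another candidate, rerank by coding depth (aligned bases within the ORF divided by its length) and view the leaders' coverage, since other top hits may be inflated too. Align to the genome or full transcripts, because isolated ORFs this short lose overhanging fragments.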